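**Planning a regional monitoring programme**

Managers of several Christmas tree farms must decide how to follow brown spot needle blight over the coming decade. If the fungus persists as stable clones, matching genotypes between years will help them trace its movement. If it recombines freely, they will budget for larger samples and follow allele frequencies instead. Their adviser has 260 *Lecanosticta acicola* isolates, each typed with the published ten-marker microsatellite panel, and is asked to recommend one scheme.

The recommendation depends on a test of random mating, and that test depends on counting each locus once. Here the ten markers represent at most eight independent loci: the reference genome places MD11 entirely within MD1 and shows a 66-nucleotide overlap between MD6 and MD10.

The standardized index of association, r̄d, is compared with values obtained by shuffling markers independently. Meiosis does not shuffle overlapping markers in this way, so an analysis of every column leans toward clonality, and hence toward tracking genotypes that may soon break up. For L markers of equal variability, m wholly redundant pairs contribute roughly m/[L(L−1)/2]. That is about 0.04 here, or less with incomplete redundancy. The excess survives clone correction, and a collection this large makes false rejection more likely.

The adviser should proceed in this order.

1. Choose between MD1 and MD11, and between MD6 and MD10. Prefer dependable scoring, then fewer missing calls, then higher diversity. Keep the six other markers.
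2. Build new multilocus genotypes from these eight, and verify that the genotype accumulation curve flattens.
3. Reduce each farm's sample to one isolate per genotype.
4. Apply poppr's `ia`, with 999 permutations, to each farm's full and reduced samples. Give priority to the reduced ones.
5. Repeat with the other member of each pair, expecting the same verdict.
6. Where association remains, test within lineages if numbers allow. Eight markers can miss admixture, so check any ancestry claim with genome-wide SNPs.

Association that withstands these checks, together with recurring genotypes, supports following clones. Association found only with all ten markers gives that scheme no support, and following allele frequencies is then the safer plan.

The overlaps are known from a single assembly, and the size of the bias is theoretical. Earlier ten-marker conclusions may therefore still stand, which reanalysis can establish. All ten markers remain usable for simply telling clones apart.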